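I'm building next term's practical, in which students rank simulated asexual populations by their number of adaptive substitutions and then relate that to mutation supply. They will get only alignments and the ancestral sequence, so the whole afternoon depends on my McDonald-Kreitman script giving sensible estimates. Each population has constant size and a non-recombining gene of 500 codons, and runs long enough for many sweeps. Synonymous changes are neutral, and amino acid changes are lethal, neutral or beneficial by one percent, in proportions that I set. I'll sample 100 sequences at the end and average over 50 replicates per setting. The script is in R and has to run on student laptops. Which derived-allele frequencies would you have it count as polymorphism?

Start with what your script calculates. It takes the ratio of amino acid to synonymous polymorphisms as the neutral ratio, multiplies by synonymous divergence, and calls any excess amino acid divergence adaptive. So the polymorphisms you count must represent neutral changes.

The familiar advice is to discard variants below about fifteen percent, because mildly harmful mutations linger there. Your harmful mutations are lethal, however, so they never reach the sample. That cutoff would discard good data to cure a problem you haven't simulated.

Could linkage spoil things? Sweeps reduce diversity and distort frequencies, but they treat neutral amino acid and synonymous changes alike, so their expected ratio survives in every frequency class. Misidentifying the derived allele is also a small worry, since students have the ancestor.

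The test also assumes that beneficial mutations are rare and fix too quickly to be caught segregating. That is doubtful here. As mutation supply rises without recombination, beneficial lineages compete, and many are present at sampling. Selection carries them to intermediate and high frequencies, where they inflate your supposedly neutral ratio. You would then underestimate adaptation most where supply is greatest, flattening or even scrambling the ranking.

The cleanest class should therefore be the rarest variants, which are mostly too young for a one percent advantage to have mattered much. Some will be beneficial, roughly in proportion to their share of new mutations, so a bias remains if you make that share large. Rare variants also give smaller counts, but fifty replicates help.

I would count only derived alleles at five percent or below, including singletons, and sum counts across replicates before taking ratios. I am fairly confident this beats the usual cutoff, though the exact boundary is a judgement. Before term, compare the estimates with the true beneficial fixations logged by your simulator across your settings, to confirm that the ranking holds.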